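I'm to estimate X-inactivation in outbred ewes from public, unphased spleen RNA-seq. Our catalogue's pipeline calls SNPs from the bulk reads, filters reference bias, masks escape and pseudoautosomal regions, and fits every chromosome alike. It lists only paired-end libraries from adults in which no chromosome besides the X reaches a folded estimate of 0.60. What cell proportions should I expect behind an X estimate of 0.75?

I'd be turning a proportion of reads into a proportion of cells, and an indirect score can be raised by things other than its intended subject. Some public sheep libraries have unequal alleles across the genome, possibly from mixed material, and their X values make the animals look more skewed than they are.

For that to fool me, though, the imbalance would have to extend beyond the X. Any library in this catalogue has already had its autosomes fitted in the same way, and all fall below 0.60. That leaves an imbalance particular to the X, in the range where these estimates agree well with phased human data.

I'll read 0.75 as usual: roughly three-quarters of the sampled cells share an active X, with its parental origin unknown.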